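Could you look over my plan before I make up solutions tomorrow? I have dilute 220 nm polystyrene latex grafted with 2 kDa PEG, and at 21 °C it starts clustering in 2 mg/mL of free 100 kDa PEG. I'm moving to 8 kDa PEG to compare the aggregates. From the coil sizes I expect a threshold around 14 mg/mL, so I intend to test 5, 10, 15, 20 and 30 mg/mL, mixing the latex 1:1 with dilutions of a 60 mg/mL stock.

Your beads carry a PEG brush, which coil-size scaling ignores, so all five tubes will probably stay dispersed. On such latex, expect short PEG to need 40–50 times the long-chain mass concentration, or 80–100 mg/mL. Your estimate is about sixfold low.

Make a 300 mg/mL stock instead, and test 0, 40, 60, 80, 100, 125 and 150 mg/mL final. Watch for rapid separation and settling, then check that dilution reverses it. The factor has limited support, so refine around your first positive tube, or go higher if none responds.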